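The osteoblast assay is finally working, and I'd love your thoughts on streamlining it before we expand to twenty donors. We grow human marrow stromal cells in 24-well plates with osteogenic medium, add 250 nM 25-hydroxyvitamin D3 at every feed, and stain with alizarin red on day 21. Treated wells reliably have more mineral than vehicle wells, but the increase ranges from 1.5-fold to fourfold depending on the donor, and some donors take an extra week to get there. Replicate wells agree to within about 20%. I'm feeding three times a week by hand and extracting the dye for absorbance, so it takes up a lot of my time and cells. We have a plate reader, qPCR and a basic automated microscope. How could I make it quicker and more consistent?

I'd move to 96-well plates, seeding about 5,000 cells per well, with four replicates and multichannel feeding twice weekly. Replace extraction with about 1 µg/mL calcein in the medium, rinse, and image the same wells on days 14, 21 and 28, which accommodates slow donors. Without fluorescence, image alizarin red instead. Collagen coating helps prevent peeling.

Validate this against your current method in a strong and a weak donor. Try day 7 to 10 alkaline phosphatase too, adopting it only if it predicts mineralization.

Your replicates are fine, and the donor spread is probably biological. Standardize passage and serum lot, and include a reference donor in every batch. Since cells must activate 25-hydroxyvitamin D3, adding a 10 nM calcitriol arm and CYP27B1 qPCR helps distinguish poor conversion from poor responsiveness.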